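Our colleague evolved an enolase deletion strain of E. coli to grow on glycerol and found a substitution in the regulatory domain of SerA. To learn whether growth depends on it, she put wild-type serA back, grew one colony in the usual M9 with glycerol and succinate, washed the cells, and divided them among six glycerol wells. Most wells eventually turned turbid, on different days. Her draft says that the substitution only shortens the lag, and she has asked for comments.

Repeat the assay from precultures that contain no glycerol. Use M9 with 40 mM succinate and xylose, which feeds the same side of the enolase block by another route. About 5 to 10 mM xylose is a starting guess.

Her usual medium lets the revertant grow, but it also rewards any cell that uses glycerol better. The strain retains its other adaptations, and many substitutions can relieve SerA feedback inhibition. Such suppressors can multiply before the assay and pass through the washes, so her scattered lags may reflect new mutants.

She should start about eight precultures from separate verified colonies on glycerol-free plates, treating the evolved parent identically. After three washes in carbon-free M9, she should inoculate M9 with 20 mM glycerol at OD600 0.01, include supplemented viability wells, and plot each culture for at least five days. Any revertant that grows needs all of serA sequenced.

Viable revertants that stay flat beside a growing parent support necessity. Calling the substitution dispensable would require uniform growth without new mutations.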